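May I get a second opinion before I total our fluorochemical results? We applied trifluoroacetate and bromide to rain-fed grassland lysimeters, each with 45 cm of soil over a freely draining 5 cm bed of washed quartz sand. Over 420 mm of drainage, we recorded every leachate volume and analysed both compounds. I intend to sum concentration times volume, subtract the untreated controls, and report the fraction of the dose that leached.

Your calculation is appropriate. Drained sand causes trouble with strongly surface-active compounds such as PFOS, which collect at its air-water interfaces. For those, a bed like yours could conceal around a year of leaching. You applied trifluoroacetate, however, which has negligible affinity for those interfaces. It will cross the sand essentially with the water, and the bed holds very little water compared with your 420 mm.

Sum the masses, subtract the controls, divide by the dose, and show the bromide curve alongside. The sand needs no special correction.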